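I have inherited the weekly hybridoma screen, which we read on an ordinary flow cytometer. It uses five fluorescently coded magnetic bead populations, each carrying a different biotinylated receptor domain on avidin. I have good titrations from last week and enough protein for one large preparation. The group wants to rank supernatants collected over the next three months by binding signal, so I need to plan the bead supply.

Refrigerating the stock could distort my rankings, because biotinylated antigens can drift up or down independently. I'll freeze single-run portions of each population at −80°C straight after loading and blocking, in ordinary storage buffer, and thaw each only once. Magnetic Luminex beads tolerate this, but mine need checking. After 24 hours I'll compare frozen and refrigerated portions using triplicate positive antibody titrations, looking for overlapping curves and CVs below about 10%. Failures get prepared fresh. Long-term evidence is thin, so I'll also chart freshly thawed controls for every domain weekly.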